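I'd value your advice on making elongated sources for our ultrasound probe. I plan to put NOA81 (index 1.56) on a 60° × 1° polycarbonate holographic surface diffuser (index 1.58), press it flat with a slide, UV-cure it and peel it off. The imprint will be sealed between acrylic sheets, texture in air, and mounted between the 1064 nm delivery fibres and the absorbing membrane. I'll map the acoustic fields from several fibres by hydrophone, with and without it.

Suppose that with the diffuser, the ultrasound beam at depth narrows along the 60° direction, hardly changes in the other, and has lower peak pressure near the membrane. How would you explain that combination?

I'd read that as the diffuser doing its job, stretching each optical spot into a line and so making an elongated acoustic source.

Would the replica spread light as the original does? Deflection scales roughly with the index step at the textured surface. With the texture in air, that is 0.56 against 0.58, only about 3% less, and an inverted random relief scatters much like its master. So you should get close to 60° × 1°.

The membrane launches sound almost simultaneously from the whole illuminated patch, and far-field divergence goes roughly as acoustic wavelength divided by source length. The direction in which the light spreads most therefore gives the narrowest ultrasound beam at depth. Along the 1° direction the spot barely grows, so that beam width barely changes.

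Near the membrane, pressure follows absorbed energy per unit area. Spreading the same pulse over a larger patch lowers the peak, with a smaller contribution from reflections at the added surfaces. You are trading some near-field pressure for tighter confinement along one axis.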